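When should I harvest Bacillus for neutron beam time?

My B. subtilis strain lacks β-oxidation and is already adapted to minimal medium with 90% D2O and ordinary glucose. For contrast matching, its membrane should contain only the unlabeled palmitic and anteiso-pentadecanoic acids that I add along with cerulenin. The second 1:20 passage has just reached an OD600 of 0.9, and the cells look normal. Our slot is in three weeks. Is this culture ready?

Best answer: You cannot tell from growth. Budget for five to eight passages, even though dilution suggests that only 1/400 of the old lipid remains. That figure ignores anything the cells synthesize while adapting. Such synthesis is an unproven explanation for slow clearance, and the passage range is only a rough guide, so let GC/MS decide.

Keep diluting 1:20 at an OD600 of 0.8–1.0, with 8 mg/L of each fatty acid and 10 g/L fatty-acid-free albumin. Use fresh cerulenin, titrating each batch from about 50 µg/mL. Always include an inhibited flask without fatty acids. If it grows, your block has failed. If it does not, low-level synthesis is still possible.

Run methyl esters from every passage, watching iso-branched chains and anteiso-17:0. Chains made in your medium are partly deuterated, so they give broader, earlier peaks, and their spectra distinguish even homemade palmitate from yours. Stop when native chains are undetectable or tolerably low, and revisit the inhibitor if they plateau.

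Finally, calculate contrast from the chain abundances measured in the harvested cells, which may differ from the feed.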